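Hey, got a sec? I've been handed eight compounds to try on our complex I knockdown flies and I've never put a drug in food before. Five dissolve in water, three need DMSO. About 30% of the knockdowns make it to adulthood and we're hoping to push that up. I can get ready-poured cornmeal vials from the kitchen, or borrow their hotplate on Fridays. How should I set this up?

I'd borrow the hotplate, since mixing drugs into molten food doses burrowing larvae evenly. Cool the food to about 55°C, stir in the stock and pour 5 ml per vial. Without published doses, try 10 µM, 100 µM and 1 mM where solubility allows. Keep DMSO constant, ideally at 0.1% and no more than 0.3%, and run separate water and DMSO controls. Store vials dark at 4°C and use them within a week.

Add 30 to 40 first instar larvae per vial, with four vials per dose and eight per control, splitting the compounds across weeks if needed. Include non-knockdown larvae at the top dose to spot toxicity. If your cross carries a balancer, use a fluorescent one so you can pick the right larvae.

Count pupae and adults until eclosion stops, as knockdowns often run days late. Hold the temperature steady, because it affects GAL4 strength and could shift your 30% baseline. Retest hits with a fresh cross and more vials.

Ask whether the food contains the preservative nipagin (Tegosept), which can stress mitochondria and might hide a benefit in your knockdowns. If so, before dropping a favourite compound, retest it against vehicle in both genotypes on fresh food with and without nipagin, watching for mould.

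For heat-sensitive compounds, use the ready-poured vials: prick the food, add about 100 µl of solution and let it soak in overnight, accepting less even dosing. Either way, practise once with blue food dye to check the mixing and see it in the larval guts.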